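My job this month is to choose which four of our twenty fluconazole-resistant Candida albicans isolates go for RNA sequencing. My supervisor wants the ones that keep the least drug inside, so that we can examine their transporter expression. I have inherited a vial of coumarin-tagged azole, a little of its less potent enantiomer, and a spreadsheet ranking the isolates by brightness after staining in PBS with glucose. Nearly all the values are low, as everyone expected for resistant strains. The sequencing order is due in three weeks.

I cannot choose from this spreadsheet. Buffer loading suits rhodamine 6G, but a coumarin azole can leave fully susceptible cells dark in PBS, whether or not glucose is present. The ranking may be mostly noise, and we could end up sequencing four arbitrary isolates. The likely reason is that visible accumulation needs growing cells that are making ergosterol. That explanation is unproven and the evidence is narrow, so I will check susceptible and high-efflux controls in PBS, PBS with 2% glucose, and YPAD.

Then I will rebuild the ranking.

1. I will dilute overnight cultures 1:50 in YPAD and give them two hours of shaking at 30 °C, with both controls in every batch.
2. The probe will go directly into those cultures, initially at 1 µM for two hours. This is the change that matters most. The cells will see PBS only when I wash and mount them.
3. I will keep the lowest dose that clearly labels the susceptible control, since a high dose can saturate the signal.
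4. I will follow both enantiomers over time in that control and fix my endpoint before their curves separate. The potent form is a working antifungal, and beyond roughly two hours it can drive up its own uptake, probably through membrane damage. A late ranking could partly reflect injury.
5. Each image's score will be mean cell intensity minus mean background, and I will average scores across independent experiments.
6. I will accept a batch only if its susceptible control lights up, typically in an endoplasmic reticulum pattern.

For the dimmest isolates, I will confirm pumping separately by starving them in PBS, loading rhodamine and following the loss of signal after adding glucose. I will also measure minimum inhibitory concentrations, since brightness is no substitute for them. The sequencing slots will go first to isolates that are reproducibly dim during growth and show strong efflux.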